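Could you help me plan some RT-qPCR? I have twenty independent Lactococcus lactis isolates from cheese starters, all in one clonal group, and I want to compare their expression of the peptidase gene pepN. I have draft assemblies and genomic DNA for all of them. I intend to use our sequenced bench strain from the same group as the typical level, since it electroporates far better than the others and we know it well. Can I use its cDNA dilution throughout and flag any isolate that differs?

First find out whether your bench strain is typical. It may electroporate well because it lacks a restriction-modification system that its relatives carry. These systems often travel on mobile elements, and their methylation can alter transcription from identical promoters. In group B Streptococcus, about 91% of CC17 isolates carry SagCOH1II, which blocks transformation and raises nanR expression. The laboratory strain BM110 lacks it and expresses nanR like a deletion mutant, so ordinary isolates look high beside it.

1. Compare restriction-modification genes across all the assemblies, including plasmid contigs. Count only intact coding sequences, and check apparent absences by PCR.
2. For any system that differs, digest genomic DNA with an enzyme blocked by its methylation. Carrier DNA should survive, while noncarrier DNA should be cut.
3. Look for that system's recognition motif immediately upstream of pepN. Methylation-aware sequencing can confirm that the site is modified.
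4. Work out which state is typical. At prevalence p, expect 20 × p carriers, and replace that estimate with your actual count. If the bench strain is in the minority, choose a majority isolate to represent the group.
5. Run a cDNA dilution series on one carrier and one noncarrier before fixing the input. An F-fold increase lowers Cq by log2(F) cycles at full efficiency. Choose dilutions that keep both within the linear range.
6. Include both controls in every run, and compare normalized expression by carriage, with isolates as replicates. If the bench strain is a noncarrier, other noncarriers should cluster with it. If they do not, look for another cause.

The nanR effect does not establish one for pepN. Methylation can raise or lower expression, and most methylated sites have no detectable effect, so let your measurements decide. If your bench strain and isolates share the same active systems, this bias is absent and you can keep your calibrator.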